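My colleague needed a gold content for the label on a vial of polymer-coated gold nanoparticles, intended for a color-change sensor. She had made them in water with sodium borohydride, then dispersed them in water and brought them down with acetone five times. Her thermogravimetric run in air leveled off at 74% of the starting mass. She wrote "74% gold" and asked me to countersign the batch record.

I would sign only for "no more than 74% gold". Spent borohydride becomes sodium borate, which acetone can throw down alongside the particles in every cycle. Heat removes its water but leaves the salt to be weighed as metal. In silver preparations it can be around a fifth of the crystalline solid, although that figure is thinly supported and may not carry over to gold. She should digest a weighed sample in aqua regia, measure gold by plasma emission spectroscopy, and put that value on the label.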